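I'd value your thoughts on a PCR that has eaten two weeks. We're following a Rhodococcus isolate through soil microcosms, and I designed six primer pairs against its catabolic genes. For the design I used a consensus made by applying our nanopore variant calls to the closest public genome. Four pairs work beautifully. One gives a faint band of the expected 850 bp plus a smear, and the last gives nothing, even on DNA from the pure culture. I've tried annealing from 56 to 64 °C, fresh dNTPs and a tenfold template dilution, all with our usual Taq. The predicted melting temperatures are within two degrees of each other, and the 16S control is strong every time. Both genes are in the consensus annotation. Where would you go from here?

My best bet is that those two primer pairs don't match your isolate. A consensus made by applying variants keeps the reference sequence wherever reads fail to map, unless you mask those regions. A divergent or absent gene can therefore look perfectly normal, annotation included. Rhodococcus catabolic genes are prime candidates because they often sit on plasmids or islands.

Before another PCR, open the alignment in IGV and compare those four primer sites with the working ones. Look for missing coverage, clipped reads and uncalled mismatches near the 3' ends. If either gene lies in a long, variant-dense repeat, look for mixed bases too, since reads from the other copy can occasionally hide real variants from the caller despite normal depth. Then assemble the reads de novo with Flye and search for both genes with tblastn. If they are divergent, redesign from the assembly, checking the primers against paralogues. If a gene is missing from both the assembly and the raw reads, drop that target.

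If the sites are well covered and match in nearly all reads, the next suspect is GC content, especially for the faint band with a smear. Rhodococcus is typically 62 to 70% GC, and its 16S is much easier to amplify, so that control doesn't exclude this. Run both pairs on pure culture DNA with 5% DMSO and, separately, 1 M betaine, including a working pair as a control. Denature for five minutes at 95 °C initially, extend for a minute, and repeat the gradient starting a few degrees lower, since both additives lower melting temperatures. If Taq still struggles, try Q5 with its GC enhancer, recalculating the annealing temperature.

Should a matching pair stay blank, try DNA from the batch you sequenced or your earliest stock. A band there alone suggests plasmid loss during subculture. Otherwise, order new pairs rather than optimising further, aiming for 150 to 250 bp, which also suits soil DNA better.

If you only need to track the strain, your four working pairs are enough to start, provided they are negative on uninoculated soil. Include a chromosomal marker so that plasmid loss doesn't look like the strain dying out.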